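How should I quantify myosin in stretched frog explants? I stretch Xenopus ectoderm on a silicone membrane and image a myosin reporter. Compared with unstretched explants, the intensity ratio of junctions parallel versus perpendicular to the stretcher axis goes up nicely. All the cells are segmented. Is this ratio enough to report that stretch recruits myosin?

No. Stretch turns already bright junctions towards the stretcher axis, which can raise your ratio by itself. Fit each cell's junction intensities against angle using I(θ) = m + a·cos2θ + b·sin2θ. Calculate A = √(a² + b²) before any averaging, then compare A and dA/dt between treatments, with explants as replicates. Examine the direction, ½·atan2(b, a), separately. If only direction changes, your result points to realignment. Evidence for recruitment varies across labs, so check whether your lengthening junctions actually gain density faster than unstretched ones.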